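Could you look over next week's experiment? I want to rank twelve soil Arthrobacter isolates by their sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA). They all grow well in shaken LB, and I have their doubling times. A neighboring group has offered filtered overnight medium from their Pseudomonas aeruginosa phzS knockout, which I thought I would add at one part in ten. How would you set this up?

I would change the source, because that knockout may accumulate hardly any 5MPCA. Use E. coli K-12 expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998. Shake it overnight in LB at 30 °C, keeping plasmid selection if your isolates tolerate the antibiotic. Experience varies between labs, so check your filtrate by LC-MS for m/z 239.0815. Just before dosing, add dithiothreitol to 5 mM to boost activity. Start undiluted and work down twofold with good aeration, alongside identically treated empty-vector filtrate. Your ranking will describe 5MPCA plus its red derivatives.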